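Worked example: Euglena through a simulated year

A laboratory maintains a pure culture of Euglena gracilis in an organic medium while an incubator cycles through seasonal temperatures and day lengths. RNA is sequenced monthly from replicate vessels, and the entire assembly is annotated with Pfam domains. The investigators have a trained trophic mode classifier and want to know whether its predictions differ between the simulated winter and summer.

Classify the whole transcriptomes directly. Keep the model's Pfam features, fill missing ones with zeros, apply the training scaler, and compare monthly calls for profiles meeting the completeness rule.

Seasonal predictions from environmental samples need checking with a second reference database, because sorting mixed transcripts into species loses genes the reference lacks and can create or erase a switch. These vessels contain a single species, so nothing is sorted and that bias cannot enter. The ordinary analysis is appropriate, with any seasonal difference reported as a prediction from expression.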